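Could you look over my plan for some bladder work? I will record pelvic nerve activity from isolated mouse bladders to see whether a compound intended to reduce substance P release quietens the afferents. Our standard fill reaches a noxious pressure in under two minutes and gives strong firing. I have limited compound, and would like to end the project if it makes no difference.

First check that your fill can reveal NK1-dependent firing. In healthy mouse colon, brief noxious ramps miss the effect of the NK1 blocker aprepitant, while slow ramps to 120 mmHg show a reduction of about a third. That isn't established for bladder. Before spending your compound, compare 10 µM aprepitant with vehicle on both your standard fill and a slow, high-pressure one. If only the slow fill shows inhibition, your standard protocol misses this signalling. Commit your compound to a protocol on which aprepitant works, and decide the project's future there.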